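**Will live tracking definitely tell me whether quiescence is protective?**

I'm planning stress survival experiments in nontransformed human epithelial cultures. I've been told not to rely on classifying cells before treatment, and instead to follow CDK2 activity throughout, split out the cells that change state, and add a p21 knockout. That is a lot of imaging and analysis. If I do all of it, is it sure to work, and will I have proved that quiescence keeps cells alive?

**Best answer:** It will show you which cells change state, whether or not quiescence protects them. It gives good evidence about protection but falls short of proof.

You do need it. In these cultures, genotoxic, oxidative and unfolded-protein stresses quickly move cycling cells into quiescence, from about a fifth to most of them depending on the stress. Two groups labeled beforehand can end up largely in the same state, so equal survival between them doesn't exclude protection.

Grow subconfluent cells carrying DHB-mVenus and a fluorescent H2B. Take frames every 12 minutes for 16–24 hours, replace half the medium with 2× drug, and carry on for roughly two days. Use the reporter's cytoplasmic/nuclear ratio as CDK2 activity.

Make three classes: quiescent before dosing, converted afterward, and cycling throughout. A cycling cell has converted if its daughters hold at 0.5 or less from 3 hours after anaphase, or if its ratio sinks below 0.6 with no mitosis. H2B condensation without division marks a death, and a lineage ends with its last member. Plot Kaplan–Meier curves by class. The persistent cyclers survive worse than the other two.

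Part of the converters' lead may be bookkeeping, since a cell that dies before it can convert is filed as persistent. To check, pick a fixed time after dosing, classify the lineages then alive, and count only the deaths that follow.

Next, expose wild-type and p21-knockout cells to stress and to vehicle. The knockouts have no spontaneous quiescence, rarely die unstressed, and survive stress substantially worse. That supports protection, but p21 also influences apoptosis and could be helping by that route.

So run the movies with both genotypes. Expect the persistent cyclers and the stressed knockouts to do worst, and write that up as support for protection over two days. Include conversion in that claim only if its advantage remains in the fixed-time comparison.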